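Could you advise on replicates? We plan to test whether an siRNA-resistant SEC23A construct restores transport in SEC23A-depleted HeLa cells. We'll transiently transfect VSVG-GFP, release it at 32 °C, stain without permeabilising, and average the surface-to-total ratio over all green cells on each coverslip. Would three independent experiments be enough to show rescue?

That depends on what you average. Most of your cells will have little work to do, and a factor needed under pressure looks dispensable without it. Similarly, an extract that amplifies a hormone's signal can seem inactive on pigment cells grown without the hormone.

Your pressure is cargo load. The many modest expressers will dilute the defect, leaving almost nothing to rescue.

SEC23A depletion cuts transport by roughly 10% at low-to-medium expression but 30% at high expression, probably because SEC23B handles light traffic. Keep the brightest cells, unsaturated, and report low, medium and high expressers separately. Start with the top fifth of controls as high, apply that boundary to every condition, and collect 50 to 100 cells per class and condition. Then set your replicate number from how much the high class varies between pilot experiments.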